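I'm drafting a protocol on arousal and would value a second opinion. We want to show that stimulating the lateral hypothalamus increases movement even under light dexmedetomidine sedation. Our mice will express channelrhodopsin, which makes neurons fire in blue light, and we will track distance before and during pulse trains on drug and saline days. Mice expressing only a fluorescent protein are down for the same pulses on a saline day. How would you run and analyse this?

The most important change is to sedate the fluorescent-protein mice too. A drug can alter how controls behave during illumination. Mice lacking any light-sensitive protein increase their open-field locomotion during pulsed green light to the ventral hippocampus when given the dopamine blocker raclopride at 1 mg/kg, and show no such increase undrugged. Whether that extends to your sedative, colour and site is an open question. If so, your draft would mistake it for successful stimulation.

Check by running your controls twice under dexmedetomidine, tethered both times, once with the laser and once without, balancing the order. Compare the same minutes. If activity rises more or falls less with light, try shielding the fibre connections and retest. If it climbs similarly in both, vary light onset and keep comparisons time-matched.

For the main experiment, counterbalance drug and saline in both groups, allow full recovery, and match light power, timing and exposure history. Calculate each mouse's light-on minus baseline distance per minute. Conclude that stimulation works under sedation only if sedated channelrhodopsin mice gain reliably more than sedated controls.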